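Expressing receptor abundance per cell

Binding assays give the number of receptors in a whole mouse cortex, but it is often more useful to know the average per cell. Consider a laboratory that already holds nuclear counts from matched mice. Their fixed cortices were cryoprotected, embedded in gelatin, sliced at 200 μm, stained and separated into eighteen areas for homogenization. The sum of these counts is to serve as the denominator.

That sum may be 25-30% low, because slicing and dissection lose nuclei unnoticed, and dividing by it inflates receptors per cell. Count each animal's unsectioned opposite cortex with matching boundaries, calculate F = intact total / regional sum, and multiply its counts by F before dividing. Without intact tissue, multiply the counts by about 1.4, allow at least 1.25-1.6, and report an estimate using a borrowed factor. This value is thinly supported and suits only similar preparations, so verify it on paired hemispheres when possible.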